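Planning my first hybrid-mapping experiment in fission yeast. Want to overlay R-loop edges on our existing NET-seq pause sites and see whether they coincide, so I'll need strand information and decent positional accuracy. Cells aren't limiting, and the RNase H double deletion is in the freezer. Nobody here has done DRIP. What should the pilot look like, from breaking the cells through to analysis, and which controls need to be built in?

I'd pilot strand-specific DRIP with mung bean nuclease trimming, using wild type and the double deletion in duplicate. The enzyme removes the displaced strand and cuts R-loop junctions, largely sparing hybrids. Don't substitute S1, which can shift boundaries.

- Harvest 100 ml at OD600 0.5 under your NET-seq conditions, without crosslinking. Spheroplast, lyse with SDS and proteinase K at 37°C, and gently phenol-extract. Omit RNase A.
- Digest overnight at 37°C with 5 U nuclease per 100 µl, then re-extract. Dose and accuracy are uncertain in yeast, so titrate and check a synthetic R-loop with a known junction. Keep an untrimmed arm, with edges good to roughly 100 to 200 bp.
- Sonicate to 200 to 300 bp and spike in a synthetic hybrid to track recovery.
- Split each sample for overnight RNase H or mock treatment, using about 5 U per µg, and save input.
- Incubate 5 µg DNA with 5 to 10 µg S9.6 overnight at 4°C, capture on protein G, wash and elute. Include a beads-only control.
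- Check rDNA, tRNA genes and a silent locus by qPCR. Sequence once RNase H removes about 80% or more of the positive signal.
- Use a single-stranded DNA library kit and collect 10 million read pairs per sample.

Call peaks by strand against input and RNase H controls, remembering that the recovered DNA is antisense to the RNA. Take edges from read-start pileups, as sonication adds random ends. Compare edge-to-pause distances with positions shuffled within the same genes, since both signals track expression. Base this on wild type, because the deletion may alter pausing.

If edges and pauses look coincident, test several loci by nondenaturing bisulfite footprinting, which gives single-molecule boundaries.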